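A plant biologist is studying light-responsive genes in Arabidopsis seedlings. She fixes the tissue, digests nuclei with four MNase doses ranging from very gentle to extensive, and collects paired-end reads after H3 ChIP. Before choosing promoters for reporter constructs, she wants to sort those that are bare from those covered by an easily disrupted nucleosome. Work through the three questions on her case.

Fragile nucleosomes are cleaved internally by even gentle digestion, so they are recovered mostly as pieces shorter than about 140 bp.

**1. Which profile should she inspect first?**

She should plot the gentlest digest's sub-140 bp fragments, per million fragments in that size class. A mononucleosome profile excludes these pieces, and a combined profile drowns them in intact particles. Either could make a covered promoter seem bare.

**2. What would identify a fragile particle?**

She needs a peak of at least five fragments that avoids ordinary nucleosomes or stands at least fourfold above the same digest's normalized 140–200 bp signal. It must also weaken at higher doses, with every dose's short fragments scaled to their own sum. The H3 pull-down is essential, since other bound proteins would otherwise dominate short promoter fragments.

**3. How firm is her classification?**

The evidence for this approach comes mainly from flies and yeast. She should check that 140 bp falls just below her mononucleosome peak and that short fragments from extensive digestion mirror the ordinary array. Promoters without calls may simply be undersampled.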